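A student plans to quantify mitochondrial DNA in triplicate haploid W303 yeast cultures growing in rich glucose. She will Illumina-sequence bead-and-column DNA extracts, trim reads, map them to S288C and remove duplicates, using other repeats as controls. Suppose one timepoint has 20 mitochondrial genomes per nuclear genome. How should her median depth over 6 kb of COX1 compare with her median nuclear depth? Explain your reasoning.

Let's start with what depth counts. Each copy of a sequence contributes reads, so we compare 20 copies of COX1 with one copy of a typical nuclear position. Replicating nuclei are already accounted for, since our 20 is per nuclear genome.

Now, could AT richness spoil this? Yeast mitochondrial DNA has extremely AT-rich intergenic stretches that can amplify and map poorly. But our window lies within COX1, whose exons and intron reading frames are less extreme. To drag the median far down, poor coverage would have to affect around half of those 6 kb. Scattered dips, including local differences between W303 and S288C, won't do that, although a modest library bias may remain.

Next we check duplicate removal. At an illustrative 30-fold nuclear depth, we need 600-fold mitochondrial depth. Single-end reads would saturate the available start positions, but ordinary paired-end reads are distinguished by both fragment ends, so few independent molecules would be discarded.

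So, with the usual paired-end library, we expect her median COX1 depth to be about 20 times her median nuclear depth, roughly 600 against 30 in our example. Dividing one median by the other gives a reasonable estimate of mitochondrial genomes per nuclear genome.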